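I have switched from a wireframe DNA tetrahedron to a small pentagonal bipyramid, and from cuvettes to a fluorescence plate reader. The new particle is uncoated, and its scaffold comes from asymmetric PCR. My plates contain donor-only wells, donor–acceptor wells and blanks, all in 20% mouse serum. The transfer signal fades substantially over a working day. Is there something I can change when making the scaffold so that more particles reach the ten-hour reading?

Replace one fifth of each dNTP with its α-thio counterpart, giving 40 µM modified and 160 µM ordinary nucleotide. Substitution around 15–20% can roughly double the share of particles remaining at ten hours.

Resist going higher just because amplification looks healthy. Assembly gives out first, with defects by 35% and poor folding at 50%, and the resulting structures are readily digested. Piling on staples is unlikely to help.

Since that optimum comes from limited work on one shape, make scaffolds at 0, 10, 15, 20 and 35% for your bipyramid. Anneal each at 20 nM with 200 nM of every staple in TAE containing 12 mM MgCl₂. Use both a gel and microscopy to rule out any that leave more scaffold unfolded than the unmodified one.

Read the remaining preparations on one plate with the same serum lot and gain. After subtracting blanks, divide donor emission in the two-dye wells by that in the donor-only wells, and subtract this ratio from one to get E. Finish with DNase, then keep the preparation with the highest ten-hour value of (E − E_digested)/(E_initial − E_digested).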